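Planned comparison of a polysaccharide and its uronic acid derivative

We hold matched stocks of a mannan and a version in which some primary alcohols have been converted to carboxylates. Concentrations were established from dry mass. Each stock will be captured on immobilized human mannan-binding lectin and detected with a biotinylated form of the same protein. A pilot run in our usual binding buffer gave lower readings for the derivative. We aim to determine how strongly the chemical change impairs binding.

Run full dilution curves of both polymers at 5, 30 and 100 mM CaCl₂, maintaining each concentration from capture to final detection. This matters because the customary 5 mM can overstate the impairment. Higher calcium can lift the carboxylated polymer's response partway while leaving the parent's unchanged. A large molar surplus of calcium does not exclude this, since the effect does not require bulk depletion.

Subtract each buffer's blank and verify that excess EDTA eliminates binding. At a shared response below saturation, compute R = derivative concentration / parent concentration. Plot R against calcium, extend the series if it is still falling, and base the conclusion on the lowest level at which it flattens. Publish the entire plot.

The mechanism is unsettled, so also test 5 mM calcium with 75 mM additional NaCl. If this restores as much response as 30 mM calcium, general charge screening is the likely explanation. Any claim about behavior in blood will require a separate measurement near 1.2 mM free calcium, because the high concentrations serve only as a diagnostic.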